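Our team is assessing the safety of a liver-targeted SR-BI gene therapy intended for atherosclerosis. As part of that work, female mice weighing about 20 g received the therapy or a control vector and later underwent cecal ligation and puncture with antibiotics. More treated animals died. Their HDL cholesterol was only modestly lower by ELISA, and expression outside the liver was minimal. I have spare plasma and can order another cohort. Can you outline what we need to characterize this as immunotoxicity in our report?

Most teams would begin with cytokines, leukocyte counts and bacterial loads. Those cannot separate direct immunotoxicity from a weak adrenal response. Raising hepatic SR-BI can remove almost all stored adrenal lipid, probably by intercepting HDL cholesterol, so clean liver targeting offers no assurance. The evidence is sparse and comes from transgenic males, so establish what happens in your females.

1. Assay your spare plasma by both ELISA and an enzymatic method, alongside female controls. Estimates of HDL loss can differ widely for unexplained reasons, and neither assay tells you what the adrenals hold.

2. Freeze adrenals from about five mice per group, unoperated and 24 hours after surgery. Apply Oil Red O to cryosections and report the percentage of cortex occupied by droplets. Depleted sections look nearly blank, so use a counterstain and put normal tissue in each run.

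3. Measure corticosterone during sepsis in about eight mice per vector. The benchmark is the septic control group, because an insufficient gland can still raise its output.

4. Divide both vector groups between steroids and vehicle. This is the decisive experiment. Budget around 15 to 20 animals per arm to see a large rescue, and more for a formal interaction test.

5. As surgery ends, give 6α-methylprednisolone at 1.6 mg/kg and fludrocortisone acetate at 40 µg/kg subcutaneously, in saline containing 3% dimethyl sulfoxide at 20 mL/kg. For a 20 g mouse, that is 32 µg and 0.8 µg in 0.4 mL. Halve the doses for four further daily injections. An additional arm without fludrocortisone will show whether glucocorticoid is enough.

6. Score each steroid arm against the vehicle arm that received the same vector. Steroids can reduce control survival, which would make the safety signal disappear although no animal was protected.

Report a probable adrenal contribution if therapy recipients are rescued and also show depleted stores and deficient corticosterone. You need that agreement because steroids reduce inflammation on their own, and partial lipid loss does not prove insufficiency. If replacement does not help, investigate other causes, including immunotoxicity.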